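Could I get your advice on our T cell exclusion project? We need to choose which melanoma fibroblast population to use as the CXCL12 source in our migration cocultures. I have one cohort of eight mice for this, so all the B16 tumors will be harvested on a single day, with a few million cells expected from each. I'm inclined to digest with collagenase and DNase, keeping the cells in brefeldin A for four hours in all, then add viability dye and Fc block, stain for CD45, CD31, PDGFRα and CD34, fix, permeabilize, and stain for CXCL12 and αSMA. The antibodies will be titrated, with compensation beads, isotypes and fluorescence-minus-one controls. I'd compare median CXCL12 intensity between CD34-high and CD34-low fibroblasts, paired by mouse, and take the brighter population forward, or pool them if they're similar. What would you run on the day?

Your stain will show which fibroblasts carry more CXCL12, but the coculture needs the ones that make it. CXCL12 binds heparan sulfate on cell surfaces and is internalized through its receptors, so a population sitting beside producing endothelium could be bright with borrowed protein. Staining after permeabilization counts all of these pools together. Isotypes and fluorescence-minus-one controls would look fine because the antibody is finding real CXCL12, and the difference could repeat in all eight mice.

I can't say how much captured protein would survive digestion. Brefeldin A favors newly made chemokine, but it doesn't clear what was already there, so I think the risk is large enough to matter with a single cohort. An unpermeabilized aliquot would reveal surface protein while missing the internalized pool, and a comparison without brefeldin could give a shift too small to interpret. Transcript would separate producers from collectors more cleanly.

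The other concerns are mostly covered. Your fluorescence-minus-one controls, read within each subset, will expose differences in autofluorescence. The CD31 gate removes CD34-positive endothelium, and pairing absorbs much of the variation between digests. Fibroblasts are scarce in B16, but a few hundred cells per subset should suffice for low-input qPCR.

On the day, run your panel with one addition. After surface staining and before fixation, take about a third of each sample and sort live CD45-negative, CD31-negative, PDGFRα-positive cells into lysis buffer as CD34-high and CD34-low fractions, combining mice in pairs if yields are poor. Measure Cxcl12 against two reference genes. Take the brighter population forward if its transcript agrees, follow the transcript if they conflict, and pool the populations only if both measures are similar.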